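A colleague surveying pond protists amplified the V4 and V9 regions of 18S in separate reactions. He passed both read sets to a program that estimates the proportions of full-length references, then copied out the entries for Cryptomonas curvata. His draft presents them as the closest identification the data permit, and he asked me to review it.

These entries emerge from a fit to read abundances, in which regional primer bias and sequencing noise can draw in surplus references. V4 or V9 alone might therefore resolve this alga better.

I asked him to add both single-region community runs with the same parameters. For each of the three, he should divide all the species' group frequencies equally among members, rescale them to proportions p totaling one, and report exp(−Σ p ln p). The smallest value marks his working shortlist, pending checks against both read sets.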